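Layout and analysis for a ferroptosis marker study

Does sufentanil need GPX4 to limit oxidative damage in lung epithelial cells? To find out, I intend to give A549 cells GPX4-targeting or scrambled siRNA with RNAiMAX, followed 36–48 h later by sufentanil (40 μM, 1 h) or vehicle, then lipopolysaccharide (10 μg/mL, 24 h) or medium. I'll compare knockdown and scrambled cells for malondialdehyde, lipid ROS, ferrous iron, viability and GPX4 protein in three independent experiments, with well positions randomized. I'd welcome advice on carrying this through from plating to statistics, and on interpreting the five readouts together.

Transfection itself could nudge baseline GPX4, but both arms receive the same reagent and siRNA dose, so your comparison stands. Plate all eight conditions for transfection at roughly 30–50% confluence, and confirm knockdown at treatment and harvest. Normalize malondialdehyde and iron to protein, and measure lipid ROS in live cells. Average technical wells (n = 3), run a factorial ANOVA blocked by experiment, and test the siRNA × sufentanil interaction under lipopolysaccharide, reporting confidence intervals.

GPX4 dependence is supported if sufentanil lowers malondialdehyde and lipid ROS and preserves viability and GPX4 in scrambled cells, but protects significantly less after knockdown. Iron is supporting evidence, since it need not track GPX4.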